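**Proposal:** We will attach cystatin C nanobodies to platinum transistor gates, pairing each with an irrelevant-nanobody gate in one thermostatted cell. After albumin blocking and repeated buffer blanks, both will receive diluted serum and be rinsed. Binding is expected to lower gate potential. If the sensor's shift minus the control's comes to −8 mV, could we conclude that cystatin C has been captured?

**Review:** Temperature drift is the customary objection, but the shared, thermostatted cell answers it.

My concern is that a difference cannot say which of its terms moved. If an exposure displaces the point of comparison, an effect appears from nowhere. Collagen fibrils treated with a glycating agent seem unusually stretchy even when they reach the same final spacing as untreated ones, because their starting spacing has shrunk.

Likewise, a control rising by 8 mV beside an unresponsive sensor would give your result with no capture at all.

On gold, albumin-blocked nanobody controls can rise after contact with proteins that rinse away, despite flawless buffer blanks. The cause is unknown, and I can only suspect it on platinum. Please report each gate separately, and challenge spares of both kinds with cystatin-depleted serum and the full analyte range. If controls shift, try conditioning all gates in 10 nM lysozyme in 1× PBS overnight at 4 °C, which suppresses the effect on gold. Claim capture only if the sensing response survives and lies over three standard deviations below the mean of protein-exposed controls.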